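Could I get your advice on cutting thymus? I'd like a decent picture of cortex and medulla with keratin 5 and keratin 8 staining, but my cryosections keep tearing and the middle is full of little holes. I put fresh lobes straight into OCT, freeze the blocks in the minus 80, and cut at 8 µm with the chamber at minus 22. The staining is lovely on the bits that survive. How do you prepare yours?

The holes are almost certainly ice crystal damage. Blocks freeze slowly in a minus 80, especially in the middle, so I'd keep the tissue unfixed, since your staining works, and freeze it faster.

1. Remove fat without squeezing the lobes, and blot off liquid, which otherwise forms ice and separates tissue from OCT.

2. Sit each lobe in OCT for five minutes in a small mould, avoiding bubbles.

3. Hold the mould in isopentane chilled with dry ice, without submerging it, until the OCT is white, usually about a minute. Store it sealed at minus 80.

4. Equilibrate the block in the cryostat for 30 minutes and cut at minus 15 to minus 18. Thymus can be brittle at minus 22, which probably adds to the tearing.

5. Cut at 8 to 10 µm with a fresh blade onto charged slides, air dry for 30 to 60 minutes, then fix and stain as usual.

Try an old block at the warmer setting first. Cracks parallel to the blade should improve, but ice holes are permanent. Tears that always run from one spot on the blade mean a nick.

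If new blocks still tear, fix in 4% paraformaldehyde for one to two hours and sink in 30% sucrose overnight before freezing, then recheck your antibodies. For the picture, trim well into the lobe, since the first sections are nearly all cortex.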